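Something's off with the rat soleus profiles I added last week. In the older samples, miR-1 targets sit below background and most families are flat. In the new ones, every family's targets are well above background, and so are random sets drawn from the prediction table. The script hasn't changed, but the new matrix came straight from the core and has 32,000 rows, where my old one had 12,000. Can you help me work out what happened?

Your new matrix almost certainly includes unexpressed genes that were filtered out of the old one. About 32,000 rows is a whole rat annotation, while 12,000 is typical of genes expressed in muscle. The extra rows are largely silent genes, pseudogenes and noncoding RNAs, which drag the background down. Genes in the prediction table tend to be better expressed, so even random sets now look high.

To confirm, subset the new matrix to the old gene IDs and rerun, recomputing the ranks after subsetting. Random sets should return to background and miR-1 targets should drop below it.

If they don't, check two things:

- The identifiers may differ. Count how many old IDs match, and look for version suffixes, duplicates or transcript rows that need summing to genes.
- The core may have sent raw counts where you previously used TPM, which favours long genes. Unfiltered TPM columns sum to a million. If the units or annotation differ, requantify both batches together.

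For the lasting fix, use one gene list for both batches, such as TPM above 1 in at least half the samples, and restrict the background to genes in the prediction table. Put that filter inside the script, with a warning whenever random sets drift from background, so the next delivery can't catch you out.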